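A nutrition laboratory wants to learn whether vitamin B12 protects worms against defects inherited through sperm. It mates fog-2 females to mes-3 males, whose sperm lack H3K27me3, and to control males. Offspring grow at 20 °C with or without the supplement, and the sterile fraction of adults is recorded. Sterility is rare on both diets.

Calling the vitamin ineffective overlooks whether there was anything to prevent. Let D be sterility with unmarked sperm minus sterility with marked sperm, within one offspring genotype. Protection equals D(unsupplemented) − D(supplemented), so detecting it requires a substantial first term.

That reportedly takes mes-3/+; fem-2(ts) mothers, with which even heterozygous offspring are mostly sterile. Zygotic rescue therefore explains this baseline poorly. Use those mothers, feminized at 24 °C, and rear offspring at 15 °C. Confirm a large D before testing diets. Because fog-2 is unvalidated, compare it directly before substituting it.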